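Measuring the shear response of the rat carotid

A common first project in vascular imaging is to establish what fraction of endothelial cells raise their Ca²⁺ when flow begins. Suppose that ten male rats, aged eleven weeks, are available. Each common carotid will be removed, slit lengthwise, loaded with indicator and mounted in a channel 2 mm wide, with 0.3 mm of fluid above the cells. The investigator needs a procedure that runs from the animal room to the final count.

Euthanise the rats with a rising concentration of CO₂, at the locally approved fill rate. Confirm death by an approved technique that leaves the neck untouched, such as femoral exsanguination.

This choice can decide the whole result. Pentobarbital is attractive because it avoids injuring the carotids, but after Pentoject almost no cells respond to flow, whereas after CO₂ or Euthatal nearly all do. The suppression outlasts dissection, loading and rinsing. It also escapes the customary viability test, probably because shear acts through endothelial release of acetylcholine, and acetylcholine from a pipette needs no such release.

The rest of the procedure is as follows.

1. Document the killing method and all drugs administered, including the brand, manufacturer, batch and excipients of any pentobarbital.
2. Where pentobarbital is unavoidable, check flow responses after that particular product against those after CO₂ in a few animals beforehand. Do so again at every change of product.
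3. Prepare fresh physiological saline with 5 mM glucose and 2 mM pyruvate. Peaks are roughly a quarter smaller without pyruvate.
4. Apply about 2–2.5 dyn/cm² with no agonist present. Shear equals 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and width w and fluid gap h in cm. Here, taking η as 0.007, a flow of 0.01 cm³/s gives about 2.3 dyn/cm². Responses should repeat at 20-minute intervals.
5. Apply 100 nM acetylcholine separately, and report the percentage of responders for each stimulus.

Failure of both stimuli suggests injury or inadequate loading. Failure of flow alone calls for a check of the perfusion and the euthanasia agent.

The brand difference rests on one laboratory's work with young adult male rat carotids. Excipients are a possible but unproven cause, so other formulations must be regarded as untested.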